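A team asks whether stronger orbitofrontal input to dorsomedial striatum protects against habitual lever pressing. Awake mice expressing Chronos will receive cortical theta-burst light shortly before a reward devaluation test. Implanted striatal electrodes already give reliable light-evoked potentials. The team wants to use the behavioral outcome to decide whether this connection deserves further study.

1. What would most people try first? They would compare pressing with and without stimulation, assuming that theta-burst potentiates as it does in slices.

2. Why could that mislead? Here, theta-burst and 5 Hz appear largely inert, whereas minutes of 60 Hz markedly depress responses. Unchanged behavior might simply mean an unchanged connection.

3. What should come first? Because awake results conflict across laboratories, verify induction locally. Compare those protocols, calculating each animal's percentage change from baseline and subtracting the mean change in test-pulse controls. Attribute behavior to strengthening only after demonstrating an increase.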